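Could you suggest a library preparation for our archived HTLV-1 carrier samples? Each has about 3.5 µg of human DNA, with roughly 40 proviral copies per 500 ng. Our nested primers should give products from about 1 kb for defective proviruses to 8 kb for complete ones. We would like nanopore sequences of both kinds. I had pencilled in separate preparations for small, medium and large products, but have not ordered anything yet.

Keep the sizes in one tube, and divide the main PCR into four ten-cycle rounds with purification between them. This should supply enough DNA for ligation while preserving full-length products. Separate preparations look necessary if you multiply an assumed short-fragment advantage over forty cycles, but that forecast is much too gloomy for a regularly refreshed reaction.

For each carrier, run six reactions of 500 ng. Pre-amplify for six cycles with LongAmp Taq and clean with 1.0× beads. Attach unique molecular identifiers and universal tails in two nested cycles, then clean at 0.9×.

Now amplify the entire eluate with universal primers for ten cycles, allowing ten minutes at 65°C for extension. **Clean at 1.0×, recover in 30 µl, and seed fresh mix with 10 µl, continuing until four rounds are done.**

Group reads by identifier pair, remove chimeras, and merge similarly sized consensuses exceeding 99.5% identity. Expect only about five proviruses per reaction, and treat their proportions cautiously. Return to size fractions only if limiting dilution reveals long forms that your deduplicated sequences lack.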